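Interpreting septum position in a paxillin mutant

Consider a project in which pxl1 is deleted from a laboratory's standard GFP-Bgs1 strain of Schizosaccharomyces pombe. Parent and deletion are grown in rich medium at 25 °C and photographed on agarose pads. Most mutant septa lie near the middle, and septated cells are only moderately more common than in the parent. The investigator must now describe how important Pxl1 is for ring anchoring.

These images probably understate its importance. GFP-Bgs1 partially rescues sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant as well. The parent's septa are already centered, so sharing the tag cancels nothing. Score both genotypes with and without the tag using Calcofluor White, and take the effect size from the untagged pair. This also tests your fusion, which matters because the evidence comes from one construct. With tagged data alone, write: "Pxl1 contributes to positioning, and its effect is probably underestimated in this GFP-Bgs1 background." Do not call its role minor.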